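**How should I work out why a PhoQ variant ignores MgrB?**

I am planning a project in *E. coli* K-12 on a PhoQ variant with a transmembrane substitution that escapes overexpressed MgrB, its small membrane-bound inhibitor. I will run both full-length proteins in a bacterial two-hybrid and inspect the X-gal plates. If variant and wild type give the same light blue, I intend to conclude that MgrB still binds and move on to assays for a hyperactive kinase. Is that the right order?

**Best answer**

I would check recruitment before starting the kinase assays. In *B. subtilis*, FtsW helix substitutions weaken association with the transmembrane segment of the inhibitor YneA, and overexpressed YneA no longer visibly reaches the septum. The weak full-length two-hybrid colour looks unchanged all the same. My own hunch is that other contacts sustain that signal. PhoQ could mislead you similarly, though it could also really be hyperactive.

Put your substitution at the native locus and image tagged MgrB with labelled PhoQ, inducing wild type and variant identically. Blot for intact fusion at similar levels. You will need a PhoQ-dependent pattern in wild type, since a fluorescent membrane alone does not demonstrate recruitment.

Next, use truncations or domain swaps to look for a stable piece of MgrB that localizes with PhoQ, whether or not it inhibits. If you find one, run it against both PhoQ versions, beside full-length MgrB and negative controls. For YneA, this exposes the defect.

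If recruitment disappears and segment binding drops, report impaired recruitment. If MgrB is still recruited, start your kinase assays.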